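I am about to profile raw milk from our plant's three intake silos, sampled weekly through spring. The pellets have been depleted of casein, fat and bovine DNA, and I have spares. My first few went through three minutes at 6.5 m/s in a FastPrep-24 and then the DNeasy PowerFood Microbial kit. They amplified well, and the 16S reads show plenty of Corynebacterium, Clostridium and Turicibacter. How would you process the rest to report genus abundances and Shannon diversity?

Read proportions arise from the DNA that cells release, so they reflect ease of breakage as well as abundance. Beating alone favours the three genera you list. Adding enzymes beforehand tends to raise Staphylococcus, Streptococcus and Shannon diversity, with little visible change in amplicon yield. I would therefore switch to the following procedure, including for the samples already run.

Start each pellet in 450 µL Solution MBL supplemented with mutanolysin (100 U) and lysozyme. I use 25 µg/mL final lysozyme, although that dose is uncertain, so note yours and never vary it. Incubate at 37 °C for half an hour. Follow with proteinase K (10 µL, 12.5 mg/mL) at 55 °C for half an hour. Both incubations run at 350 rpm, and neither needs extending.

Give the tubes 10 minutes at 70 °C, transfer the contents to PowerBead tubes, beat, and finish the column cleanup. To elute, apply 35 µL PCR-grade water, rest it for a minute at room temperature and centrifuge at 13,000 × g for a minute. Limit first-stage PCR to the cycles your lowest-count silo reliably needs.

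Your three-minute setting also needs validating beforehand, because more force can be less accurate. Digest portions of a defined whole-cell community containing Staphylococcus, Streptococcus, Corynebacterium and Gram-negatives. Beat some for six 30-second periods at 6.5 m/s, with a minute's icing at the midpoint, and the others for 10 seconds at 4 m/s. Select the profile nearest the true proportions, watching for lost Corynebacterium at the gentle setting.

Not every lab finds this enzyme effect, so confirm it with your spares. Extract replicates of one milk both ways and compare genus shares, generalized UniFrac distances and effective Shannon diversity, calculated from taxon proportions p as exp(−Σ p ln p). Only agreement within replicate variation would justify removing a step. Matching yields would not.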